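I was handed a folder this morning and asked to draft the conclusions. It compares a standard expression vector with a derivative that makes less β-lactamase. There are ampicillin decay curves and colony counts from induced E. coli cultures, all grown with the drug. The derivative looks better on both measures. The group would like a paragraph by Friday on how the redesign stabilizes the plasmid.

A rushed paragraph would credit longer selection for a gain that might be equally large without ampicillin. These cells also make less marker protein. I am tempted to dismiss that beside the recombinant product, but I have no grounds to.

I need both vectors grown with and without drug, each induced and uninduced. I'll sample at induction, every few hours and overnight, since the endpoint alone could hide a delay. Retention will be selective colonies over plain colonies, on plates that kill the host yet fully recover the weaker construct.

The deciding comparison is derivative minus standard in each medium. Matching gains would rule out longer selection as the explanation, while a smaller gain without drug would give it a role. I'll check that against the measured time above the host's minimum inhibitory concentration, without extrapolating from half-lives.

If the control isn't ready by Friday, I'll report retention and drug stability as separate findings, with reduced burden as the leading but unproven hypothesis. I won't claim anything about yield.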